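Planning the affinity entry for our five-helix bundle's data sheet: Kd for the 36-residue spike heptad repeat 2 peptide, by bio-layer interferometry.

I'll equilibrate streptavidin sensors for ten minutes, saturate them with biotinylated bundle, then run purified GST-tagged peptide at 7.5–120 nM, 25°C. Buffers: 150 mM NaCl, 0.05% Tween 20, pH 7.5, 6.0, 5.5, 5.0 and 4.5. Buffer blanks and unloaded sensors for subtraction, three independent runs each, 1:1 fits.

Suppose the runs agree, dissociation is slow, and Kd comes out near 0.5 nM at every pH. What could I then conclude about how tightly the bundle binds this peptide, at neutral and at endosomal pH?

A 1:1 fit assumes that each molecule in solution binds through one site and leaves independently. Your analyte is unlikely to behave that way, because GST is a dimer and so presents two peptides. On a sensor saturated with bundle, it can bridge neighbouring molecules, and when one peptide releases, the other holds it close enough to rebind. This avidity can slow dissociation by orders of magnitude. It reproduces well, can fit convincingly, and survives both of your subtractions.

It also undermines the pH comparison. Acid could weaken each contact considerably while the doubly attached dimer still leaves too slowly to distinguish from drift. A constant 0.5 nM could then reflect the limit of the measurement.

Biotinylation and immobilisation could themselves alter the bundle, but that is a smaller concern. A blocked groove mostly lowers capacity, and the remaining sites will probably behave much as they do in solution.

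You could conclude that dimeric GST-peptide binds the bundle-coated surface stably from pH 7.5 to 4.5. You couldn't list 0.5 nM as the peptide's Kd, which is probably weaker, or claim that affinity is unchanged at endosomal pH. For the data sheet, use synthetic or GST-cleaved monomeric peptide. If its signal is too small, load biotinylated peptide sparsely and titrate bundle that you have confirmed is monomeric. Repeat the pH series with dissociation long enough to see real decay, and check that Kd holds as loading falls.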